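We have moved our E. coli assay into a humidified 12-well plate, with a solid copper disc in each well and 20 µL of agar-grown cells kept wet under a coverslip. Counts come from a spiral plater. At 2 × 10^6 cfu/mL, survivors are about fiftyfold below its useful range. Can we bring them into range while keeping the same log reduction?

Your discs are solid metal under a film that stays wet. Under those conditions, fractional kill seems nearly constant over 10^5 to 10^9 cfu/mL, even where copper-binding estimates predict shielding. Try 2 × 10^8 cfu/mL for about a hundred times more survivors.

Stay with agar cultures and your present timing. Both matter more than loading, and liquid-grown cells survive better.

Data are limited and labs differ, so put low, middle and high densities on each plate, using three independent cultures. Check that log10(inert disc count / copper disc count) stays level.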